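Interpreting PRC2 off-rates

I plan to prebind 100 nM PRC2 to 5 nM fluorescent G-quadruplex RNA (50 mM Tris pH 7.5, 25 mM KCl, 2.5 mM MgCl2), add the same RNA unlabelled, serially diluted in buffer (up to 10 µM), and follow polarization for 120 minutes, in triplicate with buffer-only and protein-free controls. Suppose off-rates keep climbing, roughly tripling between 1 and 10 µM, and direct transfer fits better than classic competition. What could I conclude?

Let's start with what a chase assumes. It was built around small ligands that capture free protein without changing the solution or touching the labelled ligand. Our competitor is a polyanion that can self-associate, so we should check both assumptions.

Could its charge loosen the complex? Taking roughly 40 nucleotides, 10 µM RNA brings 0.4 mM phosphate into a buffer whose ionic strength is about 70 mM, counting Tris. That changes ionic strength by around 1% and could sequester at most about 0.2 mM of our 2.5 mM magnesium. Tripling the off-rate this way would require implausibly steep salt dependence.

Could competitor quadruplexes stack onto the labelled RNA? Substantial association should shift polarization in our protein-free wells across the titration, so flat controls would make that unlikely.

Could we simply be suppressing rebinding more completely? At 1 µM, the identical competitor already exceeds PRC2 tenfold and labelled RNA 200-fold. Classic competition should be within roughly 10% of its plateau, leaving no room for a threefold rise.

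We can therefore reasonably conclude that incoming RNA accelerates release, supporting direct transfer through a transient intermediate in which PRC2 contacts both RNAs. The high-concentration slope estimates the second-order transfer constant, and its extrapolated intercept estimates spontaneous dissociation. That conclusion applies to this RNA in this low-salt buffer. It doesn't tell us whether the RNAs share one binding surface or how much transfer occurs in cells.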